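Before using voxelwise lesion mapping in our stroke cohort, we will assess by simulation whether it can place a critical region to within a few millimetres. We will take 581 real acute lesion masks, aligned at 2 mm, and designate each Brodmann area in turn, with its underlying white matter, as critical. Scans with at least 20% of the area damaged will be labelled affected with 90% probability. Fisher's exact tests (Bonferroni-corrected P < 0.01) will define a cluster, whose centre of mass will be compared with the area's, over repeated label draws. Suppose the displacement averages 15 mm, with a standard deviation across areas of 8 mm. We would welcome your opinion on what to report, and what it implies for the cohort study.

Report that this method fails your requirement: it misplaces the critical region by 15 mm on average, with a standard deviation of 8 mm across areas. The cohort study should not use these clusters to claim localisation within a few millimetres.

An error of 15 mm spans seven or eight voxels, enough to reach a neighbouring gyrus. Could the random labelling account for it? Leaving about one in ten qualifying scans unaffected mainly costs a little power and adds scatter between draws, which is unlikely to approach 15 mm with 581 masks. The likely cause is that strokes follow vascular territories, so tissue routinely damaged alongside the target also tests as significant. More patients or stricter correction will not reliably remove that bias.

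Give each area's displacement, direction, variation between draws and number of affected scans, identifying any that yield no cluster. In the cohort, describe clusters as broad regions associated with the deficit. If finer localisation is essential, put a multivariate method through the same simulation before adopting it.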